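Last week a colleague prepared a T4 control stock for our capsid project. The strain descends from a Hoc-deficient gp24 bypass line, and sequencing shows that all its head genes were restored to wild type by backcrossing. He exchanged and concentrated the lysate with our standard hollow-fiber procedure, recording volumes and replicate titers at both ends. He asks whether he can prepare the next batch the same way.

Keep using the standard procedure. Size exclusion and a preliminary filtration pilot are called for when T4 particles lack both gp24 and Hoc, because those particles can become noninfectious under pumped flow. That described this strain's ancestor. With every head gene restored, the present strain builds an ordinary capsid and can be handled like wild type. He should log the routine recovery, dividing total plaque-forming units in the concentrate by the total in the lysate, then process the next batch at the same settings and check its titer before use.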